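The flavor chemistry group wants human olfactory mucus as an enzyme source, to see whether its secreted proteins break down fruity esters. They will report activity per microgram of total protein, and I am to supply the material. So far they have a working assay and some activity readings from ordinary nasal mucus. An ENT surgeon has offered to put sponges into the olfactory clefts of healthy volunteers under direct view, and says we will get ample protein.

Ample protein will not help if it comes from the wrong lining. A cleft sponge probably soaks up largely respiratory mucus, because the olfactory patches are scattered and recessed. For LCN15, a Bowman's gland marker, a small head-down lavage should be about ten times richer per unit protein. That makes lavage my starting choice, but the support is slim and does not cover esterases, so I need a pilot.

I will use opposite nostrils for the two methods. For lavage, the donor kneels with forehead to the floor while I add 1 mL of saline at 37°C. After a minute they get up, and I catch the runoff, snap-freeze it in liquid nitrogen, and store it at −80°C. A separate sponge, left ten minutes in the nostril, supplies respiratory mucus.

For both LCN15 and ester breakdown, I will calculate enrichment as (signal/protein in the sample) ÷ (signal/protein in respiratory mucus). Poor LCN15 enrichment in a lavage means rechecking head position. I will pick the method by enrichment, even if it delivers much less protein.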